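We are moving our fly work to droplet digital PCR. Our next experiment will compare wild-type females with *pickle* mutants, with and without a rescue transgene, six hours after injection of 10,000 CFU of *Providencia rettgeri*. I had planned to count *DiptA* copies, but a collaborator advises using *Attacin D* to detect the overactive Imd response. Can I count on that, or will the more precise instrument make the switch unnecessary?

Yes, make the switch. At that dose and time, females lacking Pickle or Pirk have more *Attacin D* than infected wild type, with no corresponding increase in *DiptA* or *DiptB*. That pattern concerns the RNA in the flies, so you should expect it in droplets too. With *DiptA* alone, you would have no mutant phenotype for your transgene to rescue. Results do differ between labs, so confirm the readout in your first run with a known derepressed line, such as a *pirk* mutant.

Collect infected and unchallenged females of every genotype. Count *Attacin D*, both Diptericins and a reference transcript from the same cDNA, diluting enough to leave plenty of negative droplets. Correct for dilution, divide target copies by reference copies, and then divide by the infected wild-type mean.

If nothing rises above that mean in the *pirk* flies, alter the time, dose or transcript. If a Diptericin rises, keep it as an additional readout. If *Attacin D* rises, score rescue as its return from the elevated *pickle* level toward wild type, without requiring Diptericins to follow.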